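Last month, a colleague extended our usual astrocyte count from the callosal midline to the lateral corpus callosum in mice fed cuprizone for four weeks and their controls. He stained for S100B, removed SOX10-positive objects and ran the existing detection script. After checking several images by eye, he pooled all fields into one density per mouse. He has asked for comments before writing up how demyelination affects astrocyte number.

Recount the lateral fields with GFAP, after confirming its coverage, and keep them apart from the midline. S100B is reasonable at the demyelinating midline, where few GFAP-positive cells lack it. Farther out, a third or more can lack it, including in untreated animals. Pooling buries that difference, and inspecting the same stain by eye cannot reveal cells that never stained.

This pattern is not widely established, so verify it instead of scaling up the old counts. Label leftover sections from both groups for GFAP, S100B, SOX10 and DAPI, and sample at fixed distances from the midline. Let T be all SOX10-negative cells bearing either astrocyte marker. Each marker's coverage is the number of those cells it labels divided by T, which is optimistic because T omits double-negative astrocytes. Keep the marker that performs well and evenly across groups.

For GFAP, count blind and accept a nucleus only when surrounding signal joins a cell body or emerging processes. Write “GFAP-positive astrocytes” in the results. Reactivity increases GFAP, so any claim about total number needs an independent marker.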